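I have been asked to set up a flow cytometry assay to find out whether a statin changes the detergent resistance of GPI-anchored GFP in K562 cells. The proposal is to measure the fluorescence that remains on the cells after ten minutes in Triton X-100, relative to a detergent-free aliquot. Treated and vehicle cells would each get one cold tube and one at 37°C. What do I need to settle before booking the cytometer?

I am measuring retained fluorescence instead of a pellet band, but my two temperatures still ask only whether the protein resists detergent. If both groups keep their signal in the cold and lose it in the warm, I won't know where in between either lets go.

That gap can conceal a lot. On blots, acylated reporters in Lotmaria passim look alike in wild type and the LpBBS2 mutant at 4°C and 37°C, while at 20°C only the mutant's are mostly dissolved. Whether a statin does anything comparable is for my assay to find out.

I will run both groups together at 4°C, 20°C and 37°C, with the detergent equilibrated beforehand and cell density and timing matched. After subtracting background, I will divide retained signal by lost signal to approximate a pellet-to-soluble ratio. Cytosolic GFP, which should wash out at every temperature, will check lysis.

Twenty degrees is only my first guess for these cells. If both groups lose the signal there, I will cool that tube, and if neither starts to, I will warm it. I am booking one session to choose the temperature and further sessions to replicate at it.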